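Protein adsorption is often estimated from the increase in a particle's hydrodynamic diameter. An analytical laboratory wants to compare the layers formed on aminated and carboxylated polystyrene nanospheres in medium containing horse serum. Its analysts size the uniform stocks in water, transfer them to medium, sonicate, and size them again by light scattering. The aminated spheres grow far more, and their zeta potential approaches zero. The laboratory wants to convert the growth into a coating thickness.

For a single coated sphere, thickness equals (diameter in medium − diameter in water)/2. That relation fails when spheres cluster, and because small-particle scattering rises roughly with the sixth power of diameter, even a few clusters inflate the answer.

Two things changed between these readings: the liquid and the handling. Sonication in serum-containing medium can aggregate aminated spheres while sparing carboxylated ones, so the latter cannot control for it. Nor does neutralisation make clustering inevitable, since vortexed aminated spheres can initially remain mostly separate.

It follows that handling must be varied alone. Divide a fresh dilution of each type, vortex one sample, sonicate its partner, and promptly read both with a medium blank. Discard sonication if it alone broadens the distribution. If both are broad, investigate stock, concentration and medium.

Estimate thickness only from the gentlest reproducible preparation with one main peak, a polydispersity index around 0.2 or lower, and mostly single spheres under electron microscopy. Recheck after any incubation, since clusters can form slowly. Evidence for this behaviour is limited, so repeat the comparison for each serum.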